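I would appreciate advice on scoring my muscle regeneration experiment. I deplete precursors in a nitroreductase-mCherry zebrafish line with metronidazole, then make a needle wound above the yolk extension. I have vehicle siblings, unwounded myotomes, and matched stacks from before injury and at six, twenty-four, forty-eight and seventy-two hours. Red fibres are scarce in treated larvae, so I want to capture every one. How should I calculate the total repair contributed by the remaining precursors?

The natural first move is to subtract the fibres that were red before injury and count every one that appears afterwards. That removes old label but keeps fibres that probably just absorbed mCherry from dying precursors when the needle damaged them. With genuine fibres so scarce, even a few could distort your answer. Subtracting control counts will not help, because this labelling needs ablation and wounding together.

Use your matched stacks to follow individual fibres instead. Set aside those red at baseline. Next, find those that are newly red at six hours, occur only at wounds in treated larvae, and fade in later stacks. Exclude these as probable uptake, a mechanism that has not been directly demonstrated. Report both numbers.

Your repair count comprises only fibres gaining lasting label from roughly twenty-four to forty-eight hours. Adjust that window to your vehicle siblings, as bigger wounds heal more slowly. If a pattern is ambiguous, film fresh larvae at ten-minute intervals and look for a mononucleate cell joining the fibre as it turns red.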